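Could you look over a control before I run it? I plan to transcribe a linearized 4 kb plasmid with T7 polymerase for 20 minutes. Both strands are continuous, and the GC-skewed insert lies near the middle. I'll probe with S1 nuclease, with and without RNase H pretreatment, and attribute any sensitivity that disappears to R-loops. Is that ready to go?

Your control assumes that a displaced strand goes back once its competitor is destroyed. That can fail when the strand has a loose end and settles into a structure of its own. In R-loops starting at a nontemplate nick, it often peels away and folds, probably into hairpins. RNase H then uncovers bare template and increases S1 cleavage, giving a sharp fragment ending at the nick and a downstream smear.

Your strands, however, are unbroken, and the ends of the molecule are about 2 kb away. The displaced DNA is held by duplex on both sides, right beside its partner. On such templates, removing the RNA restores the duplex and erases S1 sensitivity.

So run it as written. Pretreat one aliquot with RNase H, give both the same S1 dose, and read the sensitivity that you lose as dependent on the hybrid.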